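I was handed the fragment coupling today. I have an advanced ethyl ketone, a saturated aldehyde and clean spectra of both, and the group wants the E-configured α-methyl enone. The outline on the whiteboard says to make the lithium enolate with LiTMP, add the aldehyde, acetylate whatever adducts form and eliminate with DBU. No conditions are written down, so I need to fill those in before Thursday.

The usual first move would be to bring the enolate up to 0 °C for complete deprotonation, since both new stereocenters disappear anyway. But that assumes all the acetates eliminate to E, and I cannot count on it. If a ketone like mine is enolized above −30 °C, I should budget for about a quarter of the product being Z. Cooling it again or adding more DBU is no dependable rescue. Perhaps warmth changes which diastereomers form, and they eliminate differently, although the mechanism is unsettled.

So I need a thermocouple in the flask. I will add two equivalents of LiTMP in THF at −78 °C, wait half an hour, and allow just twenty minutes at −50 °C. Then I will go back to −78 °C for the aldehyde. I can still combine the adducts for acetylation and elimination, because I will have controlled how they formed.

There is little precedent across substrates, so I will rehearse with two small portions, one cold and one warmer. The β-vinyl integrals of the crude enones will decide the conditions, and an α-methyl to γ-proton NOE will confirm which isomer is E.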